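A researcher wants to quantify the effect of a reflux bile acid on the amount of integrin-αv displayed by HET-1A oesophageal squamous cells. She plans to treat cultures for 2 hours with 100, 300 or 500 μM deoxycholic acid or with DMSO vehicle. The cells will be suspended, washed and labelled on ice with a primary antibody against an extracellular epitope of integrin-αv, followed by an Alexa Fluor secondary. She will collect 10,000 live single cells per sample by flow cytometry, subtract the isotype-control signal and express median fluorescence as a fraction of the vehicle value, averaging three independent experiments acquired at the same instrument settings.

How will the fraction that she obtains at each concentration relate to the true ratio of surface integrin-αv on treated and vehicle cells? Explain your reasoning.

After isotype subtraction, fluorescence is approximately proportional to accessible surface αv. Antibody amplification and instrument gain are shared and cancel in the ratio, while ice limits trafficking and live gating excludes staining of intracellular integrin.

Epitope accessibility would not cancel if deoxycholic acid altered the protein's shape. However, these concentrations are below its millimolar micellar range, it is a mild detergent, and it is washed away before labelling. Persistent masking is unlikely with an ordinary, conformation-insensitive antibody.

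Cell recovery could also differ, because treatment may loosen cells with little αv, which would be lost if the medium were discarded. The median is fairly resistant to this. Losing even the dimmest 10% moves it only to the original 55th percentile, roughly 5 to 10% higher for a typical distribution. Extensive detachment would be needed to hide a substantial decrease, and pooling any floating cells with the harvest avoids that bias.

The fraction should therefore approximate the true treated-to-vehicle ratio at each concentration. A value of 0.7 means that the median live treated cell displays about 70% as much αv as its vehicle counterpart.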